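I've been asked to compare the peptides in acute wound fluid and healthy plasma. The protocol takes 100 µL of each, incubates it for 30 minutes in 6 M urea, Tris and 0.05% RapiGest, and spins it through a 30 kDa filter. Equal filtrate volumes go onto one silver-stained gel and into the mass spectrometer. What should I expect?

Variation in stain development needn't trouble me, since both samples share a gel. I am, though, judging whole fluids by what survives a cleanup, and a cleanup that traps much of the target can make plenty look like scarcity. Wound fluid filtered in urea alone suffers this way, probably because peptides remain attached to proteins or the filter. A thin lane from that buffer would need re-extraction.

But this buffer already contains RapiGest, at the concentration that gives good wound-fluid profiles, and it goes in before the spin. I'll run the protocol as written and read the results normally. I expect a rich wound-fluid lane and several times fewer peptide identifications from plasma.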